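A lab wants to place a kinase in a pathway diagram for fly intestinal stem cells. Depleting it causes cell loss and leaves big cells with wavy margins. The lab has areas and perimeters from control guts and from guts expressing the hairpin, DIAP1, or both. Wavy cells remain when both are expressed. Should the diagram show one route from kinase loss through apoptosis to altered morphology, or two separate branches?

A separate branch requires a defect that DIAP1 cannot account for. Write form factor, F = 4π × area/perimeter², approximately as F = a + bx, where x is log area. The slope b is negative because larger cells are more convoluted across genotypes.

Let D denote DIAP1 alone and K denote hairpin plus DIAP1. Taking x as each group's mean gives:

F_K − F_D = (a_K − a_D) + (b_K − b_D)x_K + b_D(x_K − x_D).

The last term arises purely from size and vanishes at equal areas. Subtracting group means leaves it in. Plain controls are also the wrong reference, because DIAP1 itself can raise x. That effect is thinly documented, so check D against controls.

It follows that a size branch needs K to be larger than D, while equal enlargement decides nothing. For shape, compare gut medians among similarly sized cells, varying the cutoffs and checking aspect ratio for elongation. Draw a provisional shape branch if K is more deformed than D and resembles the hairpin alone. That branch could still involve non-apoptotic death.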